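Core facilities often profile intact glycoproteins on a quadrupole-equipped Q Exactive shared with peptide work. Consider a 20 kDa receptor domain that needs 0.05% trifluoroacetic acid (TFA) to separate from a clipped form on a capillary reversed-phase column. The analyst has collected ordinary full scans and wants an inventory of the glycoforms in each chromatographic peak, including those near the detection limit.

Such an inventory requires removing bound TFA, which spreads each glycoform over several masses. Where the ions are activated matters more than the number on the control. Exactive-family instruments can retain these adducts at the highest in-source collision setting, yet shed most at the lowest collision-cell setting, possibly because the nitrogen-filled cell transfers energy more effectively.

Select an All Ion Fragmentation scan covering the whole charge envelope, and use the lowest available energy. This alone may suffice. Halving TFA may improve signal but leaves adducts, as does blending it with difluoroacetic acid. Complete substitution with 0.05% difluoroacetic acid gives cleaner spectra still, but could sacrifice the separation needed here.

Evidence for transfer between instruments is sparse, so acquire triplicates with no activation, source activation and cell activation. Compare adducted-to-unadducted ratios, locating satellites at m/z offsets of n × 113.993/z for one to three adducts (n) at charge z. Inspect for increased loss of sialic acid, 291.095 Da, because an unchanged charge envelope does not exclude damage. Keep the nondamaging condition that reproducibly resolves the most glycoforms.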